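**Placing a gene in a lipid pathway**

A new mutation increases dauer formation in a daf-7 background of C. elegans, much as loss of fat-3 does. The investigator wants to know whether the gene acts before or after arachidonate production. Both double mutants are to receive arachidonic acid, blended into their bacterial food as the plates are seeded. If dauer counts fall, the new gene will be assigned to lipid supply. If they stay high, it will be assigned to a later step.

Use methyl arachidonate for this test. In freshly mixed food, the free acid can be ineffective at a dose at which the ester rescues, so a gene needed for lipid supply could be wrongly placed downstream. The sodium salt may share this weakness because it forms the same species in buffer. The ester is presumed to cross membranes more readily, although that is unproven.

Prepare a 100 mM stock in ethanol (31.9 mg/mL) and begin at 50 µM:

Stock volume = target concentration × agar volume ÷ stock concentration.

An 8 mL plate therefore takes 4 µL, mixed into the bacteria immediately before seeding. Controls receive 4 µL of ethanol. Keep cholesterol at 13 µM and count dauers after 72 hours at 20°C.

Interpret the new mutant only if daf-7;fat-3 responds, allowing for partial rescue. Because evidence for the ester's advantage covers few doses and backgrounds, also confirm by LC-MS/MS that feeding raises arachidonate or its products in washed animals. Continued arrest despite delivery is then consistent with a downstream or parallel role.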